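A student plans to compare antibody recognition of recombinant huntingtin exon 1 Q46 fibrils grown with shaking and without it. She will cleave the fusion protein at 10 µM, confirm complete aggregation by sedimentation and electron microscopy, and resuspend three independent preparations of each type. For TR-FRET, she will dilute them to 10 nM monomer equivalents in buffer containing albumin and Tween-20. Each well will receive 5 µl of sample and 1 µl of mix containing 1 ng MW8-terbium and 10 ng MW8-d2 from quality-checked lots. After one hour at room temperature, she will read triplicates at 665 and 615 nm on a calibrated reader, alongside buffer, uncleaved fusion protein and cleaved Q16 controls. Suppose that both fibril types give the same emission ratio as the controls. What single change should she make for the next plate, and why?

A signal requires a terbium antibody and a d2 antibody to bind within several nanometres of each other. Fibrils should allow this because they repeat the MW8 epitope many times, whereas all three controls should be negative. A flat plate therefore suggests that too few donors found an acceptor, and it cannot show that the two fibril types are recognised equally.

Several explanations are unlikely. Sedimentation and microscopy establish that fibrils formed, and the checked lots and calibrated reader argue against failed labels or optics. Albumin and Tween-20 should limit losses to plastic, and neither is expected to dissolve mature polyglutamine fibrils.

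The amounts are more revealing. In 6 µl, 1 ng of IgG is about 1 nM, so each well holds roughly 1 nM donor, 11 nM acceptor and 8 nM huntingtin. That looks well matched, but monomer equivalents count every molecule, including those buried in bundles or crowded too closely for an antibody to reach. The two antibodies also compete for the same epitope, so MW8-d2 blocks the donor as well as accepting its energy. If, for illustration, one epitope in a hundred were accessible, about 12 nM antibody would be sharing 0.08 nM sites. Less than one percent of the donor could bind, and the free remainder would dominate the 615 nm reading, leaving the ratio near background.

Adding more antibody would mainly raise that background. Reducing the acceptor would let more donor bind, but would give each donor fewer acceptor neighbours. Sonication might expose sites, but it would also alter the length and bundling that may distinguish shaken from unshaken fibrils.

Another possibility is that the epitope itself is unsuitable. MW8 strongly prefers the free C terminus of exon 1, so a tag or leftover residues there could prevent binding at any concentration. The description does not settle this, so she should check the construct sequence before using more material.

Her single change should be to raise the fibril concentration, using a series from 10 nM to about 1 µM with matched controls and the same antibody mix. A series matters because excess fibril can eventually spread the antibodies too far apart. Scarce accessible epitope is the most plausible explanation, though far from certain, and it predicts that the fibrils will separate from the controls as the concentration rises.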